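A DNA barcode marking malaria parasites that lack map2 holds steady in mouse blood, then sinks erratically in mosquitoes. The deletion is meant only to sterilize males, but it possibly hampers development after fertilization as well.

Mutations that stop HIV integrase from gripping viral RNA also loosen its hold on the host protein INI1, which uses the same residues. Blaming the resulting malformed particles on RNA therefore outruns the evidence. In each case, a tool named for one defect may carry another.

**Worked case**

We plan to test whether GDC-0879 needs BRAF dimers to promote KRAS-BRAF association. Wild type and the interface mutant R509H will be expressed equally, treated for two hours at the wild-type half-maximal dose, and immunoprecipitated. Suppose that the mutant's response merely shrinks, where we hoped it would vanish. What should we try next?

A harsher interface mutation is tempting, but nobody has yet asked what else the first one changed. Like integrase, BRAF has a second interaction at stake: R509H weakens binding of type I inhibitors, including GDC-0879, about four- to sevenfold. Even the partial loss may thus overstate the role of dimers. Unlike integrase's partners, the drug binds at a separate site, probably coupled through conformation, and we control its concentration.

The next experiment is therefore to measure GDC-0879 affinity for both purified kinase domains. Then extend the cellular doses to cover the shift, recording dimerization alongside association. A remaining deficit supports dimer dependence only where occupancy in cells is comparable and mutant dimers are absent.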